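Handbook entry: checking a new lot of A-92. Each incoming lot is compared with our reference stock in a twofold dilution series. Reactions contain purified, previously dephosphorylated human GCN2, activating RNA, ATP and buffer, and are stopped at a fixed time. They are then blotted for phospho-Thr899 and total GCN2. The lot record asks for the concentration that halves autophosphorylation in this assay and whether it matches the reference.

The Thr899 signal forms as GCN2 transfers phosphate from ATP onto itself. In stressed cells, it can outlast eIF2α phosphorylation as A-92 increases, making it a misleading guide to substrate inhibition. These tubes contain no cells or eIF2α, and autophosphorylation is itself the quantity requested. Titrate against Thr899 as usual.

1. Run both lots together with equal ATP and DMSO, because assay conditions affect apparent potency.

2. Include vehicle and no-ATP reactions to define full signal and background.

3. Keep reaction time and imaging within their linear ranges, because saturation hides inhibition.

4. Divide phospho-Thr899 by total GCN2 to correct for loading. Subtract the no-ATP value and scale to vehicle so that the curves are comparable.

5. Fit each curve and compare the half-inhibitory concentrations. Accept the lot if they agree within normal replicate variation.

6. Record the value as specific to this assay, since it is not a cell culture dose. Labs disagree about the mismatch in cells, so anyone treating cultures should check phospho-eIF2α there.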